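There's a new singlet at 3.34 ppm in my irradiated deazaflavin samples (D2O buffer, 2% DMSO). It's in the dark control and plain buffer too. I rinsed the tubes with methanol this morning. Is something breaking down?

That is almost certainly methanol from rinsing the tubes. Its methyl singlet comes at 3.34 ppm in D2O, and finding it in plain buffer means it isn't coming from your deazaflavin or the irradiation. A film too thin to see is enough to give a clear peak.

To confirm, run the same buffer in a new tube that hasn't been rinsed. If the peak persists, check fresh D2O alone, since a shared stock or pipette may have picked up some methanol, and remake the buffer if the D2O is clean.

Today's spectra are still usable provided the singlet doesn't overlap anything you integrate. Repeat only if you were quantifying labelling or photoreduction and the methanol peak is large compared with your substrate signals, as it can trap carbenes or donate hydrogen.

Next time, follow the methanol with water, dry the tubes under nitrogen and rinse with a little D2O before filling. Dry the caps too, because they hold on to solvent.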